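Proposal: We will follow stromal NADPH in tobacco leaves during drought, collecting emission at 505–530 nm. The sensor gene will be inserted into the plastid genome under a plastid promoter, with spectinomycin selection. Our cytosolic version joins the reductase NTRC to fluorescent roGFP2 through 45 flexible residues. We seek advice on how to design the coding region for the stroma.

Review: Chlorophyll fluorescence is the customary objection, but it is red and falls well outside your emission window.

More interesting is that a protein proven in one compartment must now work in another. Where that involves transport, production is no guarantee of arrival: in leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably for want of a light-driven proton gradient. This sensor has its own delivery problem. When made in the cytosol with a targeting peptide, it fails to accumulate in chloroplasts with a 45-residue linker, yet succeeds with 30.

That failure most likely arises on the journey across the envelope, although the mechanism is unknown. Your gene will be translated by plastid ribosomes, so the protein starts out in the stroma. Keep the existing fusion, linker included, add no transit peptide, and proceed with your normal plastid expression, confirming stromal fluorescence as you calibrate.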